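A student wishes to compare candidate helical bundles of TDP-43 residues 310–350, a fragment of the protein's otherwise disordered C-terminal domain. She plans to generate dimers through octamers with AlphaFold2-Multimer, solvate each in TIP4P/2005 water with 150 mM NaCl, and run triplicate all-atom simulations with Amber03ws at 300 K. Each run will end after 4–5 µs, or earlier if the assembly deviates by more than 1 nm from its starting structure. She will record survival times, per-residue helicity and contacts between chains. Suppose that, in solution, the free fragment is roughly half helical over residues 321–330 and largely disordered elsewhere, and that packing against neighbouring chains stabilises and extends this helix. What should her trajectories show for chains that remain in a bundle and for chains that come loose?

Chains that stay bundled should remain highly helical over residues 321–330, with helix extending towards residue 340 and persistent contacts between chains. Chains that come loose should lose those contacts and fray towards roughly half helicity over 321–330, with little elsewhere.

Packing buries hydrophobic faces and supports helix that is only marginally stable alone. A force-field bias could shift the exact percentages, but Amber03ws with this water model was designed to balance helix, coil and solvation, and any modest residual bias applies to both groups, so the contrast should hold. Fraying takes roughly tens to hundreds of nanoseconds, so runs stopped soon after a chain detaches may capture only its beginning.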